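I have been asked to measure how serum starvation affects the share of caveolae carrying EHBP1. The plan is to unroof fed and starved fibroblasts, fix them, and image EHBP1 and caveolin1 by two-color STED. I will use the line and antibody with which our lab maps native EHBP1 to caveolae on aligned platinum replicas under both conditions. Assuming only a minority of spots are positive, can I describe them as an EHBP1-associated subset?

My first thought is that a minority overlap can mislead. On fibroblast membranes, there is an overexpressed dynamin2 mutant that overlaps nearly as many caveolae as tagged EHBP1 does, yet mostly marks clathrin sites. If I had an unfamiliar protein and only a percentage, I couldn't claim a subset.

But what would I need to settle that doubt? I would need endogenous staining correlated with electron microscopy, and that already exists for this protein, in these cells, under both conditions. I am also staying with fixed bottom membranes, so I am not stretching the evidence to a different preparation. Repeating the localization work would answer a question we have already answered.

That leaves an ordinary measurement. I'll keep staining, acquisition and thresholds identical between groups, score each caveolin1 spot, and divide positives by the total for each cell. Then I'll compare fed and starved cells across independent preparations. I'm going ahead with two colors and describing the positives as a subset of caveolae associated with EHBP1.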